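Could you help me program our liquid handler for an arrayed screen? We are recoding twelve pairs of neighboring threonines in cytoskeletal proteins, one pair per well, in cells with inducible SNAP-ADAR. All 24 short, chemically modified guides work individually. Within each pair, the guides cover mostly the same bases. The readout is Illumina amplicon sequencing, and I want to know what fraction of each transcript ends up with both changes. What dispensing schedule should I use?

The usual plan would be to dispense the two guides on different days, or to replace them with one covering both codons. That assumes the first guide to arrive stays put and shuts out the second. However, resistance to nucleases does not imply lasting occupancy. Short SNAP-ADAR guides seem to bind, edit and depart, so both can act in turn on one transcript. Start with a single dispense.

1. Induce the editor 24 hours ahead, and keep the inducer present throughout.
2. Have the robot combine each pair in one transfection mix, with each guide at its validated dose. A reasonable start for a 96-well plate is 2 pmol of each in 150 µL, reverse-transfected into 50,000 cells.
3. Avoid adding extra guide for safety. Guides attach covalently to a shared enzyme pool, which can run out at a few picomoles per well, depending on expression and guide design.
4. Include each guide alone, and each with a non-overlapping guide that also recruits the enzyme. Match the latter wells to the pair's total dose.
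5. Harvest at your validated time. Add DNA complementary to the guides before reverse transcription to sequester any that remain.
6. Calculate each site's yield as G reads divided by A plus G reads. Count reads with G at both sites to get the doubly edited fraction, since multiplying the two yields assumes independence.
7. Compare the wells. If a pair matches its dose-matched controls, keep it. If yields fall with any partner, suspect limiting enzyme or delivery and titrate the dose. If they fall only with the overlapping partner, try staggering or redesign for that pair.

Direct evidence for this approach is narrow, and brief binding is an inference, so retain the controls for all twelve pairs. One mix is the simplest supported start, though it has not been shown to be optimal.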